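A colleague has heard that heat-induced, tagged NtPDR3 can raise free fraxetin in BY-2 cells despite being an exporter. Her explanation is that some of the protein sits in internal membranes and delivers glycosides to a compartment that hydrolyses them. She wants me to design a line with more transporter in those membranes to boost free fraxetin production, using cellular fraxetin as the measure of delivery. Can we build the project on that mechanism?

Her readout is the free pool, whose rise has no established cause. Internal delivery is possible, but slower glycosylation or faster hydrolysis could also leave more parent alongside roughly fivefold less glycoside.

I need parent plus conjugates in cells and medium. A smaller cellular share would favour export, especially alongside reduced secretion from silenced plants, but would not establish her mechanism. Comparing conjugating and hydrolysing activities in lysates is worth trying, though lysis erases compartments. I'll make those measurements and advise against basing the new line on her explanation for now.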